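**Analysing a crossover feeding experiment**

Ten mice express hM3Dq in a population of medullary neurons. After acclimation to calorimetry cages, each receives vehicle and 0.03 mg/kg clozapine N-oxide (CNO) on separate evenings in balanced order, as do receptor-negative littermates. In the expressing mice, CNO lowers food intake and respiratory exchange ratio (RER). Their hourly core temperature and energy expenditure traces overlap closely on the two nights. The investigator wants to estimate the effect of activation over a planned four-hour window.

A hasty analysis would treat every calorimeter reading as independent and so overstate the precision of the result. The mouse is the experimental unit, and an ordinary paired analysis is appropriate.

Reduced feeding is harder to interpret when strong activation, as can occur at 1 mg/kg CNO, pushes mice towards torpor. Such animals cool, spend less energy and eat little, and the dose must be lowered before anything specific can be said about appetite. Here, temperature and expenditure hold steady hour by hour at the very dose that reduces feeding. There is no reason to search for another dose, and the analysis can proceed.

1. Check the records for spilled food and faulty gas readings, applying the same exclusion rules to both nights.
2. For each mouse and night, total the food eaten during the planned four hours.
3. Calculate RER as VCO2/VO2 and average it over the same window.
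4. Subtract each animal's vehicle value from its CNO value. Plot these differences and check that they do not depend on injection order.
5. Report the mean difference with its 95% confidence interval. For ten mice, this is the mean ± 2.26 × SD/√10, where SD is the standard deviation of the differences.
6. Compare the differences with those of the receptor-negative littermates, using Welch's t test, to establish whether the response requires hM3Dq.
7. State the dose and room temperature, and show the temperature and expenditure traces alongside the main result.

If the comparisons support it, conclude that activation reduces intake and RER without detectably changing expenditure or temperature. The usual limits on wording apply. Eating less lowers RER by itself, so this design does not establish a separate effect on fuel choice, and calling the response satiety would require a test for sickness, such as conditioned taste avoidance.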